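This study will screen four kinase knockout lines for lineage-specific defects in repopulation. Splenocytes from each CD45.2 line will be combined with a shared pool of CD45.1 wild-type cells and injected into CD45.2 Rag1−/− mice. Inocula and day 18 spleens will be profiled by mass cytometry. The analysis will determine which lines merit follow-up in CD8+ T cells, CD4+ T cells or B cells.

Every run will include wild-type CD45.2 littermate cells competing against the same pool, matched for hosts, sex, dose and harvest day. Congenic background alone can leave CD45.2 CD8+ cells two- to tenfold behind while sparing the other lineages, making all four lines look defective. That range rests on limited evidence, so we will measure our own baseline.

Each recipient's score, per lineage, will be log2 of its harvest CD45.2/CD45.1 ratio over its input ratio. Hits will be judged on the knockout mean minus the control mean, with confidence intervals blocked by run.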